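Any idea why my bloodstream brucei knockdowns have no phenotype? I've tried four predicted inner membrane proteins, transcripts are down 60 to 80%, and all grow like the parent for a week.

Most likely enough protein remains. Bloodstream cells can lose most of their ATP synthase, for example, and still grow almost normally. Your targets could also be dispensable in this stage, which lacks respiratory complexes III and IV, or needed only when nutrients are limiting.

Tag an endogenous allele and blot at days 0, 2, 4 and 6. If protein persists, try a stem-loop construct or go straight to a knockout, making it conditional if you can't recover nulls.

If the protein is gone, look for a hidden defect. Compare induced and uninduced cells for carboxyatractyloside and SHAM sensitivity, TMRE signal (with an FCCP control), and growth in CMM or low-glucose medium with glycerol. Carboxyatractyloside blocks the carrier supplying ATP to the synthase and can expose partial loss that oligomycin and TMRE miss, though it takes up to millimolar doses. If those are normal, try procyclics in glucose-free medium, where oxidative phosphorylation is essential.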